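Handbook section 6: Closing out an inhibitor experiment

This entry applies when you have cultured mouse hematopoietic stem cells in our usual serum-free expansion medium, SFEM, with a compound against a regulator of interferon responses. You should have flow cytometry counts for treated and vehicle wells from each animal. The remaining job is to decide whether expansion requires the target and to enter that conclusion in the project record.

The usual response to unchanged counts is more drug, but that can still miss a dependency. Albumin-containing media promote differentiation and inflammatory cytokines, which may replace the blocked signal.

1. Repeat the treatment in albumin-free polyvinyl alcohol (PVA) medium, because it keeps those cytokines low.
2. Run SFEM alongside with the same animals' cells, so donor differences cannot explain the outcome.
3. Divide treated by vehicle stem cell numbers in each medium, since percentages can mislead. A smaller ratio in PVA indicates masking.
4. Record the medium with your conclusion, because it may not hold elsewhere.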